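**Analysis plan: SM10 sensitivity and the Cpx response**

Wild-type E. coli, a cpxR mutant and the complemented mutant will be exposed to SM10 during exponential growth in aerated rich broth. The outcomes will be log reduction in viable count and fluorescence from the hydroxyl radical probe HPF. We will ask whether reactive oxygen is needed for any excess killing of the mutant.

The primary analysis will compare chelator-free aerobic and anaerobic cultures. Anaerobic runs will use oxygen-free starters and sealed, argon-purged broth, and will be accepted only if an obligate aerobe fails to grow.

Dipyridyl rescue will be secondary. Although nonlethal alone, this chelator intensifies SM10 killing, HPF fluorescence and DNA breakage in at least one aerobic E. coli background. Because laboratories report differing effects across compounds, it will be validated in each strain. Three independent cultures will receive solvent or SM10 with 0, 250 and 500 µM dipyridyl, alongside no-dye controls. Greater killing or failure to reduce fluorescence will invalidate the test. Absent rescue will be scored as inconclusive unless fluorescence returns to baseline.

A smaller mutant deficit without oxygen will count only as suggestive, given the accompanying metabolic shift. If the deficit persists with little fluorescence, a contribution in air will remain possible, but we will conclude that the excess killing does not require reactive oxygen.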